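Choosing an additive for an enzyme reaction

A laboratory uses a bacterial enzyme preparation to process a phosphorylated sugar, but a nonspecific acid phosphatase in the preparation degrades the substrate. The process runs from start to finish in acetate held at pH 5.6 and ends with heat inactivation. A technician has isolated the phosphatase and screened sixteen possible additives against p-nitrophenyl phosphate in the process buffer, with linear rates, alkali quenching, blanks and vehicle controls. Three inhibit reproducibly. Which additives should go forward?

A hasty rejection at the acidic optimum can lose inhibitors intended for use at other pH values, since a ligand that is inactive or stimulatory in acid may inhibit at pH 8. Here, however, the additive only has to work at pH 5.6, where it was tested. An alkaline screen could not change the choice. Take the three inhibitors forward and set the others aside. As usual, divide blank-corrected rates by the vehicle rate across a dose series, then confirm that the best additive protects the real substrate without slowing the desired reaction.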